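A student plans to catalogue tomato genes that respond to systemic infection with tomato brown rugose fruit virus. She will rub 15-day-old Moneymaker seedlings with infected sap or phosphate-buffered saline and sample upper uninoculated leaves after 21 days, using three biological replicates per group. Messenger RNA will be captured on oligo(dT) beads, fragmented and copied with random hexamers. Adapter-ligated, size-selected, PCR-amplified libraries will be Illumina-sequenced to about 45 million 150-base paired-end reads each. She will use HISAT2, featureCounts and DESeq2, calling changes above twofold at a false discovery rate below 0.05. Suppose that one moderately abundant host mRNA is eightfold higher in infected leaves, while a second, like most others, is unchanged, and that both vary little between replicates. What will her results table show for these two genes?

The detail to notice is the oligo(dT) capture. Tomato brown rugose fruit virus is a tobamovirus, and its RNA ends in a tRNA-like structure instead of a poly(A) tail. Although viral RNA can be extremely abundant in infected leaves, most will wash off the beads, so it should not crowd out host transcripts. Any carried over will not map to the tomato genome, and DESeq2's size factors will correct for the resulting difference in host read depth. That normalisation relies on most genes being unchanged, as they are here.

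Could the library preparation or counting still create a false difference? Capture, random priming, size selection and PCR all favour some sequences over others. However, each gene is being compared with itself in identically prepared libraries, so these biases largely cancel in the infected-to-control ratio. To erase an eightfold change or invent a twofold one, a bias would have to be large and consistently different between groups, and nothing in this design suggests that.

Sampling noise is also small. At 45 million read pairs, a moderately abundant transcript should give roughly hundreds to thousands of counts per library. With little variation between replicates, three per group give ample power to detect an eightfold difference.

Her table will therefore show the first gene with a log2 fold change close to +3, taking infected over control, and an adjusted p-value far below 0.05. It will pass both thresholds and be listed as upregulated. The second gene will have a log2 fold change near zero and, in all likelihood, a large adjusted p-value. It will appear in the full DESeq2 output but not in her list of differentially expressed genes. An independent measurement such as RT-qPCR should give about the same result for both.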